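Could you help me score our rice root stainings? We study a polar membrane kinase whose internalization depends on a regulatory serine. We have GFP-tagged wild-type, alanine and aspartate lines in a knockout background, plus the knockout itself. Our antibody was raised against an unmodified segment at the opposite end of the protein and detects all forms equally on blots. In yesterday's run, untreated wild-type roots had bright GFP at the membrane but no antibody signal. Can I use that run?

Passing this run would record a detection failure as a biological finding. Blank wild-type membranes can be legitimate with a phosphosite antibody, because the phosphorylated form may be a fleeting internal pool that appears only when trapped. A recognized aspartate mimic can still stain those membranes, since phosphatases cannot remove its epitope.

Your antibody, however, binds a distant segment regardless of phosphorylation. It should stain wherever GFP is abundant, so the standard reading applies and yesterday's run fails.

Repeat it with untreated wild type as the positive control, and use the knockout and a sample without primary antibody as negatives. Both serine variants should follow their own GFP patterns. You do not need brefeldin A.

Check fixation, wall digestion, permeabilization and the secondary antibody. Including an antibody that already works in your roots will help distinguish poor penetration from a problem with this primary. Image all samples at identical settings and set cutoffs from independent runs. Accept a run when membrane staining follows GFP and the negatives stay at background.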